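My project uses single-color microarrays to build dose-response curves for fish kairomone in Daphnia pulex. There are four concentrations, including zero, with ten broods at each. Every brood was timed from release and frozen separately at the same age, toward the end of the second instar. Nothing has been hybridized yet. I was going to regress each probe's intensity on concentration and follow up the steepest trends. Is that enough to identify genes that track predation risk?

A smooth trend could also come from molt timing. Broods of identical age and instar can sit in different molt sub-stages, and that difference can dominate the transcriptome more than predator cue does. If higher doses contain more lagging broods, an ordinary premolt gene will appear to decline with dose. More arrays would only make that misleading slope more precise.

First, extract and hybridize each brood individually, using similar numbers of siblings. Run all good extracts if possible, because you may lose some to matching.

Second, find the probes for chitin synthase 1 (kkv) and neverland1 (nvd1). Their signals should be weak after molting, moderate in transition, and strong in premolt. Check that the probes are neither saturated nor always at background.

Third, run a principal component analysis on roughly 500 of the most variable genes and overlay both signals. Label sub-stages wherever clusters and markers agree.

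Fourth, make a dose-by-sub-stage table. This determines what you can estimate: compare doses only within a sub-stage where each is replicated. State which broods you dropped and how unevenly they fell. With no marker split, use them all.

Fifth, take the first principal component of the two markers' normalized log intensities as each brood's phase. With one sampling stage, you need no correction for stage.

Sixth, within the matched set, compare `~ phase + dose` with `~ phase`. Use linear models, since intensities are not counts.

Finally, plot phase against dose. Where doses share no range of phase, their difference cannot be assigned to kairomone independently of molting. Look at slopes with and without the phase term, especially for cuticle and protease genes. Leave those genes in, because they may truly respond as well.

Support for this approach comes from RNA-seq in a single clone, so your third step is an essential check. The cue may itself slow development, although that is not established. The adjusted slopes omit that route, which you can explore by regressing phase on dose.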